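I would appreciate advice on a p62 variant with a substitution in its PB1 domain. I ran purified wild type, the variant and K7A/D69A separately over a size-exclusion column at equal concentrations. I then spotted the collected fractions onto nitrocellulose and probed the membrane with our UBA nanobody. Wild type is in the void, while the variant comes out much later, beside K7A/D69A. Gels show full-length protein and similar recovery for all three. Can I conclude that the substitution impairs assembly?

Elution position reflects a particle's size while it travels through the column. A UBA nanobody present at that stage can break up p62 oligomers and mimic a PB1 defect. Yours touched the protein only on the membrane, after separation, so it cannot have caused the shift. The ordinary reading holds, and your gels argue against proteolysis or precipitation. Repeat with an independent preparation, plot each fraction's share of the total signal, and report impaired assembly. Avoid calling the variant monomeric, since co-elution with K7A/D69A does not establish that.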